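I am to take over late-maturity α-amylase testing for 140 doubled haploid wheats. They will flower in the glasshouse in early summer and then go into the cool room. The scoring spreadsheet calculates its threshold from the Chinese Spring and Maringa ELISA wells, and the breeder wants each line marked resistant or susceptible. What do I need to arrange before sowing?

That spreadsheet assumes two tall wheats will stay negative after cooling. In summer they can go positive despite their 7B alleles, as is known from glasshouse work at one site. I could then be marking susceptible lines resistant. Other labs' results are mixed, so I need to see what happens here.

I'll order Hartog, Janz and a susceptible semi-dwarf too, and sow about four pots of all five controls. In each run, half their tillers get cooled and half don't.

If the uncooled standards are high, I'll chase sprouting, stress or plate background first. If everything is low, including the cooled susceptible line, I'll rerun. Low standards with a high susceptible line mean the spreadsheet can stand.

If cooling clearly lifts the standards, they come out of the formula. My first attempt at a replacement will be cooled Hartog and Janz, as long as they sit near their uncooled values and the susceptible line is high. That threshold may be harsh, so any tall line that fails will get an uncooled retest before I mark it.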